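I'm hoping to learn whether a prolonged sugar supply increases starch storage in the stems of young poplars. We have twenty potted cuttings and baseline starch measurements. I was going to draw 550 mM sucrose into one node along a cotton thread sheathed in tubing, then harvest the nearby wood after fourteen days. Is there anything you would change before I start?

I would replace the thread with a cut leaf stalk standing directly in the solution. Once sucrose reaches about 300 mM, it can form crystals on cotton, and shielding does not reliably prevent this. Unchanged starch could then mean either no response or poor delivery. There is no need to weaken your treatment.

Mount a 1.5 mL tube of 188 g/L sucrose at the chosen node. In a compound leaf you would use the rachis, but poplar leaves are simple, so cut off the blade and immerse the petiole instantly. Replenish before the end is exposed. A week in, slice away 0.5 cm and put it right back. Prepare osmotic controls identically, checking that poplar does not metabolize mannitol before choosing it.

This approach comes from rose, with delivery confirmed only to day eight, so try a few cuttings for the whole fortnight. Track tube weights against an evaporation blank and recut if uptake stalls. Supply 3% of the sucrose as ¹³C-sucrose, and confirm that the wood you will assay is enriched relative to water-fed cuttings.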